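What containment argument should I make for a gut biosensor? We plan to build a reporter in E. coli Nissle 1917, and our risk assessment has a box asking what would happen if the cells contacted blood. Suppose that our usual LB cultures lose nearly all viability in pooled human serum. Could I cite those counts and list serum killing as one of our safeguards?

Those counts won't support that safeguard. Although LB-grown Nissle dies in human serum, M9 glucose-grown Nissle multiplies in it, and cells taken uncultured from the feces of mono-colonized mice resist it as well.

Test your reporter strain beside its parent after 24 hours in LB and in M9 plus 0.5% glucose and 1 mM thiamine, and report both outcomes. Survival from either means potential serum resistance, though a link to bloodstream infection is unproven. Assume for now that your strain can survive serum, and base the containment argument on other measures.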